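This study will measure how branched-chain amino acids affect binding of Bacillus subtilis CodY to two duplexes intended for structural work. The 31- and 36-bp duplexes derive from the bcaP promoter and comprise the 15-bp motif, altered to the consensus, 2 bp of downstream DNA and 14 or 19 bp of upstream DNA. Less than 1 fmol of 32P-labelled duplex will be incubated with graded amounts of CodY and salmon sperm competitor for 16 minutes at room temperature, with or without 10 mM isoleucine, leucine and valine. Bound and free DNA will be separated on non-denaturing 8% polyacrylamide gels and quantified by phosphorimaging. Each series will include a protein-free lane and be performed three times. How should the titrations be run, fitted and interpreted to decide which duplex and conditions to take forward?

Titrate CodY in twofold steps, initially from about 0.5 nM to 2 µM, extending the range until both plateaus are covered. Keep competitor constant, compare duplexes side by side, and include the amino acids in the gel and running buffer for the supplemented series. The probe is below roughly 0.1 nM in 10 µl, so depletion of CodY by probe is negligible unless binding is subnanomolar.

Calculate fraction bound from background-corrected counts, using the protein-free lane as zero. Fit each replicate to f = fmax × [CodY]^h / (K^h + [CodY]^h), where h is the Hill coefficient. Report mean apparent K with its spread, stating whether concentrations refer to monomer or dimer. The ratio of K without amino acids to K with them measures stimulation; report a lower limit if unsupplemented binding never saturates.

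Trimming could remove contacts available on the full promoter, but these duplexes are themselves the structural candidates, so their own affinities are what matter. They also share the same downstream end, so comparing them tests the five extra upstream base pairs.

Look for a low K, nearly complete binding and a discrete, stable complex at saturation. Differences within replicate scatter count as ties. Take forward the 31-bp duplex if it binds as tightly and cleanly, and the 36-bp duplex if it is reproducibly better, including the 10 mM amino acids if, as expected, they strengthen binding.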